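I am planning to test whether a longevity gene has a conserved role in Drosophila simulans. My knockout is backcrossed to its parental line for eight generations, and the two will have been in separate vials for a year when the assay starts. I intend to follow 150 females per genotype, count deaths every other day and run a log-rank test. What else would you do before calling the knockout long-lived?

I would establish that the parental line is healthy. In D. melanogaster, a hidden infection can cut a control stock's life short, so that a backcrossed mutant seems long-lived in cohort after cohort. Nora virus is the leading suspect, although it may only accompany the harmful microbe. For simulans, treat this as a risk to check.

Run Nora RT-qPCR on both lines, with pooled flies aged past three weeks under assay conditions, a known positive and a host reference gene. Judge parental survival against a second simulans wild type and published values for that species.

Should either line be positive, or the parent unusually short-lived, try cleaning both. Give embryos 3 minutes in 3% bleach and two 1-minute washes in distilled water, checking on a small batch that they still hatch. Let them pick up microbes from their food, handle them apart and retest. Then follow treated and untreated flies side by side, which shows whether cleaning matters in your species.

Pursue the conservation claim with a second allele only if the knockout outlives a clean, healthy parental line.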